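A background supply can make a control partly treated. That connects today's two readings. Malaria parasites seem able to release male gametes without glucose, but the routine 10% serum is feeding them enough. At about 0.1% serum, their dependence shows.

Similarly, a mutation that raises the immune messenger IL-18 can be invisible in mouse intestine, probably because resident bacteria elicit it in normal animals too. Without the bacteria, the mutant can stand out.

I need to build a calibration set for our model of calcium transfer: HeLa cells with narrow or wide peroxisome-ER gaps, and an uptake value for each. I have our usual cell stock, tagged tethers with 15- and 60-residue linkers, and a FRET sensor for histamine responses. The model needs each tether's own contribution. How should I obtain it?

Here too I'd be measuring on top of an existing supply, which can blur the contributions. Native ACBD5 provides contact as serum provides glucose, so I might feed the model two misleadingly similar numbers. Tethers that both lift normal uptake can differ in rescuing ACBD5 depletion, probably through such masking.

I'll measure both against a non-bridging control, 72 hours after control or ACBD5 siRNA. Unlike added sugar, though, these constructs can differ in reaching peroxisomes and can relocate them, so matching expression won't isolate spacing. I'll match peroxisomal signal and position. The values stay labelled by construct unless electron microscopy shows different gaps, with contact extent and cytosolic responses also comparable.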